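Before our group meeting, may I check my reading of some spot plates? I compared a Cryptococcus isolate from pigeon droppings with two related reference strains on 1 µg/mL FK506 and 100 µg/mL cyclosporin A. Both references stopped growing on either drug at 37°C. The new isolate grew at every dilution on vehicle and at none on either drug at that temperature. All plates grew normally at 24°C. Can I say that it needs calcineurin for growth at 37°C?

Yes, report that the inhibitor results support that requirement. These drugs can understate dependence when a strain keeps growing on them, since both may be inhibiting its calcineurin only partly. Your isolate stopped completely, so there is no weak response to explain. Normal growth on the drugs at 24°C argues against general toxicity, and the same result through two different binding proteins points to their shared target. Show the vehicle and drug plates at both temperatures, with your usual replicates. This conclusion does not need to wait for deletion mutants.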